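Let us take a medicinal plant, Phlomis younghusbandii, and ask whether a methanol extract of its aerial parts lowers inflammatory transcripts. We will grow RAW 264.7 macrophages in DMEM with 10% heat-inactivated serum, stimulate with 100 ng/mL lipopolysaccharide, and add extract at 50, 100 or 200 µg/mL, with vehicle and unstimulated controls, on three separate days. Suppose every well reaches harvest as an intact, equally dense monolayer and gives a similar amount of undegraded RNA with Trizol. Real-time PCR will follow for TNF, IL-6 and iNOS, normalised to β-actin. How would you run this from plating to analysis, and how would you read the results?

We will read a reproducible, dose-dependent fall against lipopolysaccharide plus vehicle as suppression of these inflammatory transcripts. We plate equal numbers overnight, pretreat for an hour with extract or matched vehicle (0.1% DMSO), and stimulate for six hours. We then reverse-transcribe equal amounts of DNase-treated RNA and run efficiency-checked primers, confirming induction by lipopolysaccharide and steady β-actin. We analyse ΔCt by ANOVA, blocking by day (n = 3), with Dunnett's comparisons, and report fold changes as 2^(−ΔΔCt). Could the extract simply be killing the cells? Killing sufficient to explain a substantial fall would thin the monolayer and reduce or degrade the RNA, and our wells show neither.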